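What does an empty well prove? Toxoplasma parasites with faulty mitochondrial DNA repair can survive atovaquone, but multiply so slowly that they clear no visible patches in their host cells within the usual week. By about twelve days the patches can be counted.

A flat trace is equally ambiguous. Some weakened versions of a bacteria-bursting enzyme leave a suspension cloudy for an hour and then clear it. In both cases, observation stops when the vigorous form would have finished.

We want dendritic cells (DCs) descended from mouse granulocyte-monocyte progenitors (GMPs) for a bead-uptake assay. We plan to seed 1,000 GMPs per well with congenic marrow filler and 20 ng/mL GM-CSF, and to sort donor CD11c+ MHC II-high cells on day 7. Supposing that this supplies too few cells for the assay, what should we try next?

The harvest date was inherited from a faster starting cell, and a single early look cannot separate a poor producer from a late one. Monocyte-dendritic cell progenitors (MDPs), whose DCs peak by about day 7, stand where the normal parasite and enzyme stood. GMPs are the stragglers, so their capacity will be underestimated, and a feasible assay might be abandoned.

Change the calendar first. GMP-derived DCs peak after the second week, and two extra days will not reach that peak. The lag seems intrinsic, since doubling the input doesn't remove it, and more GM-CSF reportedly alters only yield. Seed for three weeks and renew half the medium every three to four days. Count replicate wells on days 7, 14, 17 and 21, and book the assay for the day with the most donor DCs, which should be largely CD32b-positive.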